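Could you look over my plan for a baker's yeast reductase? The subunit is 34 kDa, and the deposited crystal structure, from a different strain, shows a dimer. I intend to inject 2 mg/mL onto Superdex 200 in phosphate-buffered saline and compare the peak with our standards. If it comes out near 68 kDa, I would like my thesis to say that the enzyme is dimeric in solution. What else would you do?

I would weigh it before writing that. In E. coli DE3, unreduced FabG elutes like the tetramer in its crystal, yet is mainly a hexamer held by a disulfide that needs that strain's Cys167. Your enzyme may behave differently, so begin by checking your own clone for cysteines and comparing gel lanes with and without β-mercaptoethanol. Then use mass photometry near 100 nM and native mass spectrometry across 0.15–40 µM, which also covers your small monomer. Repeat with DTT if reduction removes an upper band. Write "dimer" only if those masses support it.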